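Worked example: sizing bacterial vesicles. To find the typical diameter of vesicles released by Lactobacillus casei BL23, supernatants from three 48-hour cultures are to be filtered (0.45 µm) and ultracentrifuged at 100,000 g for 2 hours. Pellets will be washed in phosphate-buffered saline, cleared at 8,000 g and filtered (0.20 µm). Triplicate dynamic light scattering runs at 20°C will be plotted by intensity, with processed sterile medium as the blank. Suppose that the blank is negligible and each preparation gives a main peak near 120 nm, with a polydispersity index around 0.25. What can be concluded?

Suppose I report 120 nm as the typical diameter, and microscopy later shows that most vesicles are half that size. What could have gone wrong with a clean blank and three agreeing preparations? The blank excludes particles from the medium, and the replicates show reproducibility, but neither tests how the instrument weights different sizes.

Scattering from small particles rises roughly as the sixth power of diameter for solid spheres, or the fourth for thin shells. One 120 nm vesicle therefore scatters about as much as 15 to 60 vesicles of 60 nm. The clearing spin and 0.20 µm filter remove large debris, so I doubt that a few huge aggregates create the peak. However, they leave vesicles of 100 to 200 nm, which can easily outshine a smaller majority.

That would hardly matter for a narrow distribution, but a polydispersity index of 0.25 implies a spread of roughly 50% of the mean. If I assume a lognormal population of shells, the number median comes out at roughly 0.4 times the intensity median, or about 50 nm. The true shape is unknown, and the weighting weakens for the largest vesicles, so this is only a rough estimate. Still, an overstatement of around twofold follows from the measured breadth alone, and it would recur in every run.

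I can conclude that the cultures reproducibly yield moderately polydisperse particles with an intensity-weighted hydrodynamic peak near 120 nm after this purification. I cannot call that the typical vesicle diameter, because most are probably considerably smaller, perhaps roughly 40 to 80 nm. To get the real figure I would measure a few hundred membrane-bounded particles per preparation by cryo-electron microscopy and report the median and spread. The software's number conversion is only a model-dependent guide, and nanoparticle tracking could miss the smallest vesicles.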